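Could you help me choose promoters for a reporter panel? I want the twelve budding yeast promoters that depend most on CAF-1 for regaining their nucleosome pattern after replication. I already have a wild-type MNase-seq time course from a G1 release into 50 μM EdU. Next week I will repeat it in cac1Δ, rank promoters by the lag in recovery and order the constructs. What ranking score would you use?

Your ranking depends first on changing the labelling. In cac1Δ, that much EdU can engage the checkpoint and greatly slow S phase, even though your wild type coped. You could end up cloning promoters that respond to replication stress, and extending the time course would not prevent it. The evidence is qualitative, but flow cytometry and a Rad53 blot with and without EdU will let you check your stock.

1. Start both strains afresh, growing them on ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until fully heavy.
2. Give alpha factor for 90 minutes, wash, and maintain the arrest for 60 minutes in light rich medium.
3. Release without EdU at 23°C, sampling from roughly 33 to 80 minutes.
4. Spin purified MNase fragments to equilibrium in CsCl, using 1.4 g per gram of Tris-EDTA. Collect about 20 fractions, then dialyse and sequence the heavy-light and heavy-heavy pools.
5. Confirm that early heavy-light reads spread comparably from origins.

For each promoter, correlate the replicated heavy-light profile with the unreplicated heavy-heavy profile. Rank by wild-type correlation minus mutant correlation at similar DNA ages.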